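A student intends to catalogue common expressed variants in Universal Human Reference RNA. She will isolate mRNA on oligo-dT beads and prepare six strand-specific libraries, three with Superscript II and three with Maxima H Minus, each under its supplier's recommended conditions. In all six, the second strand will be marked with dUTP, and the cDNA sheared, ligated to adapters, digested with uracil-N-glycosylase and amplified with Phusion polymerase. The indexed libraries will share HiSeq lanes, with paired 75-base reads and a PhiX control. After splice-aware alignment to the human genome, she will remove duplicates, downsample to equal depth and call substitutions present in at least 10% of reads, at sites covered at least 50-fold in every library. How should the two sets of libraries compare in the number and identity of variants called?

The main thing to weigh is whether one reverse transcriptase miscopies enough to create calls. Both are MMLV derivatives, with error rates of very roughly one in ten thousand bases. Phusion contributes less per copying step, and sequencing adds roughly one in a thousand, shared across the libraries. Your threshold requires at least five matching changes among 50 reads. Even a tenfold worse enzyme would fall far short, and duplicate removal stops one miscopied molecule from being counted repeatedly. Modified RNA bases can cause recurrent, enzyme-dependent errors, but such sites should be rare in mRNA.

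Sampling matters more. This RNA pools ten cell lines, so many real alleles lie near 10%. At 50-fold coverage, the standard deviation there is about four percentage points, so borderline calls will come and go equally in both sets. Differences in yield or coverage are largely handled by downsampling and requiring depth in every library.

You should therefore expect essentially the same number and identity of variants with both enzymes, with disagreement between sets resembling that between replicates and concentrated near the cutoff. Both lists will include some A-to-G RNA editing and shared alignment artefacts, which she should annotate before treating the calls as genomic variants.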